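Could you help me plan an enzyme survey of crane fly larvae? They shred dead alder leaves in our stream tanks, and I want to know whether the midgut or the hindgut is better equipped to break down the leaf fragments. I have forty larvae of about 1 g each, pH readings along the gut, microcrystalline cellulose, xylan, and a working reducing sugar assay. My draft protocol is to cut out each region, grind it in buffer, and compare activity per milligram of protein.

Change the dissection so that you assay each region's contents apart from its wall. In the midgut, leaf fragments travel inside the peritrophic membrane, where enzymes held by the epithelium probably cannot reach them. Grinding the segment counts those enzymes anyway. They can make up most of the midgut's activity, while hindgut activity tends to lie in the contents, so the wrong region may come first. Dividing by protein cannot repair this.

1. Weigh the larvae, pairing them if material is short. Separate the midgut and the anterior and posterior hindgut.
2. Give each piece its own dish with about 100 µL of cold buffer at its luminal pH.
3. Cut it open lengthwise, including the midgut's peritrophic membrane, and rinse gently without scraping.
4. Collect the liquid and every leaf fragment in one tube and the wall in another, and then sonicate both.
5. Spin at 20,000 × g for 10 minutes at 4°C and save the supernatants.
6. Wash the pellets with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and spin again. This recovers enzymes clinging to the food.
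7. Assay both extracts at the regional pH against matching blanks.
8. Multiply µmol of reducing sugar per minute by extract volume over assayed volume, and divide by the combined larval mass.
9. Add each sample's two extracts, then combine the hindgut parts. Compare midgut and hindgut contents within each replicate, and list walls and individual compartments too.

Run intact segments from spare larvae as a recovery check. Contents plus wall should come close to them, and a deficit suggests handling losses.

The evidence that rankings can flip comes from a single beetle species, so calculate the share of activity in each region's contents. If the shares are alike, whole segments will serve for future rankings. Your result will describe capacity, since actual digestion also depends on how long the leaves stay in each region.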